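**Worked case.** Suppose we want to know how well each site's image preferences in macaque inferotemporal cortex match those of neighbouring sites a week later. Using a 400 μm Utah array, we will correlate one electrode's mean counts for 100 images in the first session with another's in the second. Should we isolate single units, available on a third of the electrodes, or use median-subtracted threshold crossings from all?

Correlating counts from nearby sensors calls for care, since a fluctuation that reaches both can write the same false event into each record. In simultaneous array recordings, background voltage can do this across 400 μm despite median subtraction and normal waveforms. It is countered by whitening before detection, using a spike-free covariance.

However, the two records must cover the same moments. Here they are a week apart, so no voltage excursion can appear in both, and coincident crossings cannot contribute.

The choice therefore rests on coverage. The question concerns sites, and sorting would discard two thirds of them. Subtract the median, threshold every working electrode in the ordinary way, and correlate the mean responses across sessions.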